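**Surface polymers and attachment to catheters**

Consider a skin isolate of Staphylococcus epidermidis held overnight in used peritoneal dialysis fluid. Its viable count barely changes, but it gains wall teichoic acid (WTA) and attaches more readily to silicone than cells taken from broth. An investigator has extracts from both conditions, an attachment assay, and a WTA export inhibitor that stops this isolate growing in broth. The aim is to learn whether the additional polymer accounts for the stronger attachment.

An inhibitor can answer this question only if it prevents the gain in the fluid itself. Neither its place in the pathway nor its potency in broth guarantees that. In non-dividing Staphylococcus aureus in serum, the export inhibitor targocil can leave D-alanylated WTA elevated at doses far above those that stop growth. Tarocin A1 and tunicamycin, which act on the first enzyme, TarO, can prevent the rise. Unchanged attachment under an untested drug might therefore mean only that the polymer still accumulated.

The evidence for this difference is narrow and its cause is unknown. Early-step inhibitors are not necessarily better elsewhere, so a new species and fluid require their own validation.

1. Prepare exponential broth cells and untreated cells in a single batch of fluid.
2. Alongside the export inhibitor, test each TarO inhibitor in a separate culture throughout the incubation. The S. aureus doses, 64 µg/ml tarocin A1 and 128 µg/ml tunicamycin, are only starting points.
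3. Confirm by viable counts that each dose is sublethal.
4. Extract WTA from equal cell numbers. Quantify it on native polyacrylamide gels stained with alcian blue, and assay D-alanine enzymatically in the same extracts.
5. For each readout that rises, calculate the fraction remaining as (inhibitor − broth)/(untreated fluid − broth). A value near zero indicates a block. Otherwise, change the dose or drug before proceeding.
6. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation, since it may also change.
7. Test attachment of every group in the same fluid.

Step 5 determines whether the attachment data can be interpreted. Agreement between the TarO inhibitors also matters, because tunicamycin can affect peptidoglycan synthesis. If attachment persists after a verified block, the extra WTA is unnecessary for it, although the polymer present beforehand may still contribute.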